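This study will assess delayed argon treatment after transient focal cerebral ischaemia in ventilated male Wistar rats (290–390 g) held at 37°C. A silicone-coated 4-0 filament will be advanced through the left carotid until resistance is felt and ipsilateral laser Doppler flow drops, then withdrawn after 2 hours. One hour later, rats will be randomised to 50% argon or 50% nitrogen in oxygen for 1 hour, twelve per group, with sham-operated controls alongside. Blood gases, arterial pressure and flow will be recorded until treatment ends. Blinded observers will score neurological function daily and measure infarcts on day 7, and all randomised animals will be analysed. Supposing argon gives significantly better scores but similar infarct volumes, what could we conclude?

Advancing a filament until resistance is felt can occasionally perforate an artery, and the resulting subarachnoid haemorrhage also lowers Doppler flow, so the initial drop alone does not prove a clean occlusion. To create a false benefit, however, bleeds would have to be concentrated in the nitrogen group. Both insertion and withdrawal precede randomisation, so any such imbalance would arise by chance, which the significance test already allows for. A substantial bleed would also tend to show as poor recovery of flow after withdrawal, which is being recorded. An occasional perforation would mainly add scatter and make a benefit harder to detect, and it does not alter the reading of a positive result.

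Significantly better scores will therefore be taken as evidence that argon, begun three hours after the onset of ischaemia and one hour into reperfusion, improves neurological function during the first week in this model. The groups receive the same oxygen fraction at the same temperature, scoring is blinded, and every randomised animal is counted, so the difference can reasonably be attributed to argon.

Similar infarct volumes would not contradict this, because function also depends on the condition of surviving tissue and is only loosely tied to lesion size. The volume difference will be given with its confidence interval, since twelve rats per group could miss a modest reduction. We would conclude that delayed argon improved early neurological outcome without detectably reducing infarct volume at day 7.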